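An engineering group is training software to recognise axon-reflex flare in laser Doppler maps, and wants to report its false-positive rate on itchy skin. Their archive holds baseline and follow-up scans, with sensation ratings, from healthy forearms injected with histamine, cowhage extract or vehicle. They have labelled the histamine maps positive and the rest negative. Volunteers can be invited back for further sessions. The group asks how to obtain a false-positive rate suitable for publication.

Question 1. What would a quick calculation from the existing labels get wrong?

It would count correct detections as false alarms. Cowhage is nearly flare-free on spicules, but injected extract typically dilates an area about ten times larger. Injection probably reaches deeper mechano-insensitive C-fibres, which drive flare. Training on those labels would also teach the software to ignore real flares. The cowhage maps must be measured and relabelled, and vehicle sites cannot replace them because the question concerns itchy skin.

Question 2. How can the group collect suitable negatives?

With ethical approval, they should prepare β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in sterile synthetic interstitial fluid at pH 7.4. Both produce itch while largely sparing the fibres responsible for flare. BAM8-22 may cause a small red patch through mast-cell histamine, but is appropriate at this concentration. Spicule-loading strengths are far higher and should not be borrowed.

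They should inject 50 µL intracutaneously at separate volar forearm sites, at least 10 minutes apart, alongside vehicle and histamine controls. A field of about 4.5 × 4.8 cm is scanned from 30 cm at baseline, 1.5 and 3.5 minutes. Itch and pain are each rated from 0 to 10 every 10 seconds for 6 minutes. Evidence for these doses is limited, so a pilot comes first.

Question 3. How is the rate then calculated?

For every trial, they multiply the pixels exceeding baseline noise by pixel area and retain the larger post-injection value. They check a starting cutoff of about 1 cm² against the controls, allowing for slightly larger local responses, and review trials with spreading flare or peak itch below 1. After retraining on corrected labels, they test on volunteers held out from training. The rate is the number of verified itchy, flare-negative trials flagged by the software, divided by all such trials tested. It applies only to healthy forearm skin.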